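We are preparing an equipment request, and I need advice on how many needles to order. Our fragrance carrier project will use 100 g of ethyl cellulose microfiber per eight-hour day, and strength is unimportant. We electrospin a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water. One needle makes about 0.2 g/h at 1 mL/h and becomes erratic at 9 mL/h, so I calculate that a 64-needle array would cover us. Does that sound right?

Hold the order, because one needle may be enough. Your calculation treats erratic spinning as the limit, but this mixture can settle down again at 100–150 mL/h. Spin downward in a fume hood at 30, 60, 100, and 150 mL/h, persisting through uneven jetting. Expect the cone to recede into the bore and produce porous, beadless fibers, more regular than your present ones, without splattering. Verify that by electron microscopy and weigh dried, timed samples, since rigs differ. If you repeatedly approach 25 g/h, your daily supply takes about four hours.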